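A measurement near its ceiling can hide a large fall in whatever drives it. Cell biologists, for example, judge a protein's attachment to lipid rafts by its resistance to detergent. In the cold, even weak attachment suffices, so mutant and normal cells look alike. Near 20°C, weak attachment can give way while normal attachment holds.

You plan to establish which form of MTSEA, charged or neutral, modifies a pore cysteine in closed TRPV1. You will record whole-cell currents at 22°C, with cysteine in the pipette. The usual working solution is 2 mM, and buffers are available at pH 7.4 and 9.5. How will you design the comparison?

Begin by matching the parts.

| Raft assay | Channel experiment |
|---|---|
| Strength of attachment | Concentration of active species |
| Detergent resistance | Modification rate |
| Cold extraction | Millimolar reagent |
| Extraction near 20°C | Dilute reagent |

The match warns that changing pH at 2 mM alone could make the charged form look unimportant.

Remember that pore modification can be nearly saturated, probably because a slow conformational step limits it. At the one site characterised, a tenfold drop in charged MTSEA slows the reaction only about twofold, and extra thiolate need not accelerate it.

For your site, use both 2 and 0.1 mM at each pH. Calculate each form's concentration, C, from the measured pH and a pKa of 8.5. Fit the time constants to τ = τmin(1 + K/C), where τmin is the intercept and K gives half the maximal rate. Favour the form that puts every condition on one rising line.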